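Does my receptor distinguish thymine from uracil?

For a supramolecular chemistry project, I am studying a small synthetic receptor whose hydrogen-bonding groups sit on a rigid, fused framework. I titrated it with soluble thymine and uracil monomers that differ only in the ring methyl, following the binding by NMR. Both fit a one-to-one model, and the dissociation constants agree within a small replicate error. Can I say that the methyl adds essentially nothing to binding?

Yes, that is the right reading. Equal affinities can conceal methyl recognition in a protein-DNA complex, where removing the methyl may allow the duplex to distort and win back energy elsewhere. Your guests are single bases binding a rigid receptor, so there is no duplex or flexible interface to make that adjustment.

Calculate the difference as RT ln[Kd(uracil)/Kd(thymine)], using 0.59 kcal/mol for RT at 25 °C. Quote it with your replicate uncertainty, and state that the methyl makes no detectable contribution in that solvent.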